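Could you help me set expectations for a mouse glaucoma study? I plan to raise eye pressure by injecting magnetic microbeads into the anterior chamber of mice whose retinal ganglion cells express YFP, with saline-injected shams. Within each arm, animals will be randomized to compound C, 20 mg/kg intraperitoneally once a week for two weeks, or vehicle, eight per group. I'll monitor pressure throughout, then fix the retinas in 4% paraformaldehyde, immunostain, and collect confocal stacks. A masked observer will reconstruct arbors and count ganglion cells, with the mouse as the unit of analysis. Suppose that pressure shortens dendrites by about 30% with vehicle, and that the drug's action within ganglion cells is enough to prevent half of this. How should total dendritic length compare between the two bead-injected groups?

I picture a ganglion cell spending two weeks under raised pressure, gradually withdrawing branches until its arbor is about 70% of normal length. With compound C, it gets two pulses of drug, and I doubt that inhibition lasts through each intervening week. That would worry me if I were predicting efficacy from the dose, but your supposition already gives the net protection as half. Dendritic length records accumulated remodelling, so the drug needn't still be active when the retina is collected.

Next I wonder whether the treated cell feels the same pressure, because a systemic drug also reaches the tissues controlling aqueous flow. If damage scales roughly with pressure elevation, cancelling the benefit would take something like a doubling of that elevation. With beads mechanically blocking drainage, I would expect any drug effect to be much smaller, and your pressure monitoring would reveal one that large.

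Finally, I ask whether the cell is still there to be traced. If the most shrunken cells die or lose YFP, the vehicle survivors will look deceptively healthy, narrowing the gap. At two weeks I would expect modest cell loss, whereas hiding half the shrinkage would require heavy, selective dropout. Your cell counts will help check this. Once promptly fixed, the surviving cells have no opportunity to remodel during staining or imaging.

So I expect longer dendrites in the bead-injected mice given compound C, at about 85% of sham length against 70% with vehicle. That is a gain of 15 percentage points, or about 21% relative to the bead-injected vehicle group. For an illustrative sham arbor of 4,000 μm, it means roughly 3,400 μm against 2,800 μm, with the treated arbors still shorter than normal.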